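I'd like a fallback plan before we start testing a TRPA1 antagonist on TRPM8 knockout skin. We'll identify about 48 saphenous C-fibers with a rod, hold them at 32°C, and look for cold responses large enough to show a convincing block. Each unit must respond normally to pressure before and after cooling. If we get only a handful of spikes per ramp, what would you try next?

Most people would blame dying tissue, but your pressure checks will cover that. I would look instead at how you are hunting for exceptional individuals: by taking a few dozen, chosen for an unrelated property. They then arrive only at their natural frequency, which may mean never. Screening on the wanted property lets you pass over many more candidates quickly.

Here, pressure tells you little about cold responsiveness. Strong, rapidly adapting cold fibers can persist in this knockout yet be absent from 48 rod-found units, probably because there are so few, even though they respond to touch. You might abandon the experiment believing there was nothing substantial to block.

Search separately with ice, in the knockouts and any comparison genotype. Set the bath to 33–35°C and increase the flow. Use filaments carrying C-fiber activity and one to five mechanical fields, with the gain high enough for small spikes. Sweep a 1 cm³ cube slowly above the corium, avoiding contact, and ring any spot that fires at once. After confirming one unit and rewarming, cool to about 7°C over 60 seconds, before and during the drug. Allow at least 100 filaments and expect few hits. Because these are selected for strength, quote prevalence from the original 48 only.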